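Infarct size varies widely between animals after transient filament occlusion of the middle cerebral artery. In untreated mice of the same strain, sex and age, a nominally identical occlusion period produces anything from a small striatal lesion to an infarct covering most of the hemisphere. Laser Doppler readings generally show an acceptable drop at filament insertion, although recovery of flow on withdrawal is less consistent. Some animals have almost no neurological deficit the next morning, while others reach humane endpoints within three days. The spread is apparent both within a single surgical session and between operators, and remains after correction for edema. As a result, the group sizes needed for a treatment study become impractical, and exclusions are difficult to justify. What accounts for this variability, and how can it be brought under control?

The likeliest cause is variable collateral anatomy, compounded by inconsistent filament fit and reperfusion. Particularly in C57BL/6 mice, the posterior communicating arteries are often small or absent, so a filament that also blocks the posterior cerebral artery adds hippocampal and thalamic infarction. A single Doppler probe over the MCA core misses this.

Start with commercial silicone filaments with a short coating, about 1 to 2 mm, matched to a narrow weight range (typically 0.21 to 0.23 mm diameter for 23 to 28 g). Record Doppler throughout, since slippage can produce small striatal lesions. Ligating the common carotid makes reperfusion depend on collaterals, so enter through the external carotid and restore common carotid flow. Hold body temperature at 37°C, standardize anesthesia duration, and provide warmed recovery, fluids and softened food.

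To separate the causes, pilot about ten mice with one surgeon. Posterior infarction suggests anatomy or excessive coating length, rising flow during occlusion suggests slippage, and basal blood indicates perforation.

Prespecify exclusions, such as less than a sustained 80% drop, recovery below 70% of baseline at ten minutes, or hemorrhage. Randomize afterward where treatment timing allows, block by surgeon, and report all deaths. If the spread remains impractical, distal MCA occlusion gives more consistent cortical infarcts and low mortality, though milder deficits.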